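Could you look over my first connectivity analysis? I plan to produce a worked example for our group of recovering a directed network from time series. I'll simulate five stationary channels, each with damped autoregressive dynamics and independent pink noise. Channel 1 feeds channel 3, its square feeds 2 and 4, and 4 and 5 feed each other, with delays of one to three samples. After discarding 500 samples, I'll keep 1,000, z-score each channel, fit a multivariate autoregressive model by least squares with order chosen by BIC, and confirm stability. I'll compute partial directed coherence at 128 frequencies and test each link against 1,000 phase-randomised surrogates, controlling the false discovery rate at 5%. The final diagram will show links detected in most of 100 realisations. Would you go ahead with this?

The useful test for a worked example is whether the fitted model can represent every link you put in. Most of your preparation is harmless in that respect. Discarding 500 samples should remove transients from well-damped dynamics, and 1,000 samples is adequate for five channels at modest order. Z-scoring changes the magnitude of partial directed coherence, but not which coefficients are zero. Pink noise has long memory and may raise the order needed, although independent noise does not itself connect channels.

The squaring step is more consequential. If channel 1 is zero-mean and Gaussian, its values are uncorrelated with its square at every lag, because positive and negative excursions produce the same output. A linear autoregressive fit uses only those covariances. The links from 1 to 2 and from 1 to 4 will therefore be essentially invisible to partial directed coherence, however strong you make them.

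Squaring also gives channels 2 and 4 a shared input that the model cannot account for by conditioning on channel 1. Whichever receives that input earlier, or reflects it more cleanly, can help predict the other. You could therefore obtain a convincing arrow between 2 and 4 where no connection exists.

Your checks would not expose either problem. A stable model can still have the wrong form, and BIC only chooses among linear candidates. Independently phase-randomised surrogates destroy the shared dependence, so the false arrow could pass as significant even with false discovery control, although some groups find such spurious links under nonlinear coupling and others do not. Voting across 100 realisations would retain these systematic errors. I would expect you to recover 1 to 3 and the reciprocal pair between 4 and 5, miss both quadratic links, and possibly gain a false one.

I would make one change before going ahead: replace the two squared terms with linear couplings, so that the simulated network is one your method can recover. I am very confident about the risk of missed links, while the false arrow depends on your delays and coupling strengths.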